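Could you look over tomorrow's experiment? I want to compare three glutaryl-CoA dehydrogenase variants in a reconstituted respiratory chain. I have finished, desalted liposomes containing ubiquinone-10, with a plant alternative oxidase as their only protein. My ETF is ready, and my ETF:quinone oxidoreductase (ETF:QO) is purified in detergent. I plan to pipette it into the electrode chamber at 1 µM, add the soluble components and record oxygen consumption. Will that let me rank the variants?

Add the ETF:QO straight to your finished vesicles, as planned. It binds membranes spontaneously and will pass electrons from ETF to ubiquinone.

Late addition becomes a concern when vesicles must hold a proton gradient to make ATP. There, detergent-purified ETF:QO at around 0.5 µM or more can impair synthesis, probably by causing a leak, so it should be incorporated before detergent removal. Your vesicles contain only alternative oxidase, which pumps no protons, and your readout is oxygen. Nothing you measure depends on a gradient, so there is no reason to remake them.

Equilibrate the vesicles and ETF:QO in the chamber, then add ETF and dehydrogenase, trying about 4 µM each. Record a baseline, start with glutaryl-CoA and subtract the baseline slope from the initial rate. Run one sample without ETF:QO to measure oxygen consumption that bypasses the chain.

For a meaningful ranking, lower the dehydrogenase concentration until the rate is proportional to it. Then compare all three variants in replicate, using the same vesicle batch.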